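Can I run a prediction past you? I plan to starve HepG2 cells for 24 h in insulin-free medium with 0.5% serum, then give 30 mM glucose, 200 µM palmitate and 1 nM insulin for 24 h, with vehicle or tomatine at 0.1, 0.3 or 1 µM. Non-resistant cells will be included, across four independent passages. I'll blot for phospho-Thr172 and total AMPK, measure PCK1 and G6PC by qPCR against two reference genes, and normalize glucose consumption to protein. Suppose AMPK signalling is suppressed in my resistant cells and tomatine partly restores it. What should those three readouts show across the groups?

Active AMPK restrains gluconeogenic transcription and favours glucose use, so restoring it should move all three readouts together.

Toxicity could imitate this, because tomatine binds membrane cholesterol, and injured cells can activate AMPK through ATP loss while falling protein inflates normalized consumption. Low serum and palmitate may increase sensitivity. However, appreciable killing generally takes a few micromolar or more, so injury is unlikely to explain a graded response at 0.1 to 1 µM. Protein yield per well and LDH release would check the top dose.

Glucose consumption could also be hard to resolve against 30 mM, since a fall of roughly 1 to 3 mM is only 3 to 10%. This mainly affects precision, provided all groups are measured in matched assay medium against cell-free blanks.

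Relative to non-resistant cells, resistant vehicle-treated cells should show a lower phospho-Thr172 to total AMPK ratio, higher PCK1 and G6PC, and lower glucose consumption per unit protein. Tomatine should raise the ratio, lower both transcripts and increase consumption, with total AMPK little changed. The effect should be slight at 0.1 µM and clearest at 1 µM, remaining short of non-resistant values. That pattern would fit partial AMPK restoration, although showing dependence would require AMPK knockdown.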